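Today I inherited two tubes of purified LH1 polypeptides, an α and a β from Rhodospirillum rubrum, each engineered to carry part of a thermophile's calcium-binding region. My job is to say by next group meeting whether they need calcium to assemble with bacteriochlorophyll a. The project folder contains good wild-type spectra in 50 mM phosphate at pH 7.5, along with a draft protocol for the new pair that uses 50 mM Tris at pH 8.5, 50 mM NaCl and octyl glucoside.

I should run this test near 0.02 M ionic strength, with the NaCl left out. If the pair is only marginally stable, about 0.06 M could be enough to hide all its calcium-free assembly, and I would mistake a helpful ion for a required one.

The formula is I = ½Σcz², where c is molarity and z is charge. It puts the draft buffer at 0.065 M, already in the risky range. Falling back on phosphate would take me the wrong way, to about 0.12 M, besides precipitating the calcium. The spectra in the folder show only that wild type can stand that buffer.

For 200 mL, I need 870 mg Tris base and 442 mg Tris hydrochloride, which comes to an ionic strength of roughly 0.015 M. I will leave the pH alone, as titrating back and forth adds ions. Any chelator goes into the sum as well.

I will keep the two engineered chains together, since wild-type β might not work with this α. Once the pigment is in, I will scan at 0.9%, 0.75% and about 0.64% octyl glucoside to locate the best B820 formation. Then I will split the mixture into a plain aliquot, one with 5 mM CaCl₂ and one with 15 mM NaCl. Both additions contribute 0.015 M, which makes those two a fair comparison. All three go to 4 °C for LH1 formation.

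My yield measure will be B820 and LH1 against free pigment. Peak wavelength gets its own column, because more complex need not mean a shifted band. The salt effect is thinly documented and its mechanism unknown, so I will repeat at 25, 50 and 100 mM NaCl. If material remains, I will try the donor's carotenoid too.

At the meeting, weaker but visible assembly without calcium will be presented as enhancement, with its fold change and ionic strength. An absent band will be presented only as nothing detected under my conditions.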